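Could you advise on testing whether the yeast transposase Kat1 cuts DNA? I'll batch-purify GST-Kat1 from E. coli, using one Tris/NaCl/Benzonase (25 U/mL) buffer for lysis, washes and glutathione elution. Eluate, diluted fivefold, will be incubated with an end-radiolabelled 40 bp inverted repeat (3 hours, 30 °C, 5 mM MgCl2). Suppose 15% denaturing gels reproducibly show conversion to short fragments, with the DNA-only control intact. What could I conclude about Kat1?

Following the protein from lysate to assay, I first consider bacterial nucleases, which can survive a single affinity step and would be absent from the DNA-only control. They could contribute, but washing should remove most of them.

Benzonase cannot be washed away here, because the wash and elution buffers keep supplying it. The eluate contains 25 U/mL, leaving about 5 U/mL after dilution, and the reaction provides magnesium and three warm hours. An illustrative 20 µL reaction holds 0.1 U, nominally enough to digest a few micrograms of DNA in 30 minutes, against roughly nanograms of probe. Even if salt removed 99% of that activity, I would expect extensive digestion. The end label would then appear on fragments a few nucleotides long, whether or not Kat1 was active, and any real Kat1 product would be destroyed too.

I could therefore conclude nothing about Kat1, and Benzonase is the likeliest cause of the fragments. I would omit it, or confine it to lysis and follow with extensive Benzonase-free, high-salt washes and a second purification step. I would then test elution buffer, identically purified GST and a catalytic-site mutant. Discrete products mapping to the expected cleavage site, seen only with wild-type Kat1, would support cutting.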